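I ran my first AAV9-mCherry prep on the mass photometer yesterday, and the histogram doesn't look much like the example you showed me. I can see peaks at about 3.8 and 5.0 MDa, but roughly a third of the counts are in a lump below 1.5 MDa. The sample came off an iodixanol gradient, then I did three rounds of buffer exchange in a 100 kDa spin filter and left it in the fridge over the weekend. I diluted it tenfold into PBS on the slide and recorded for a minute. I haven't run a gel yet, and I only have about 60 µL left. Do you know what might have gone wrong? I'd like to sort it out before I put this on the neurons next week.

Your prep may well be fine. The peaks at 3.8 and 5.0 MDa fit empty and full AAV9, and my best bet for the lump is carryover from purification or a measurement artifact. A third of the counts is also a much smaller share of the mass, because those signals are light.

I would consider these causes:

- Host proteins such as ferritin (around 500 kDa) and proteasomes (around 700 kDa) can come through the gradient, and a 100 kDa filter retains them. Removing them takes affinity purification or another gradient.
- Residual iodixanol adds noisy background at low mass and often survives three exchanges. Two or three more washes in PBS with 0.001% poloxamer 188 should help, mixing between spins because it collects at the bottom.
- Intact capsids briefly touching uncoated glass can probably register as low-mass counts. This applies to AAV8 but is less certain for AAV9.
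- The PBS or coverslip may be contributing counts, which fresh filtered buffer and clean glass will fix.
- Some capsids may have broken up, especially if the filter ran nearly dry. A weekend in the fridge is unlikely to have hurt AAV9.

First replot yesterday's data with negative masses showing. A mirrored lump plus plenty of unbinding at minus 3.8 and 5.0 MDa suggests the glass artifact, which needs capsids and so won't show in a blank. Then record a minute of PBS alone, and the last spin filter flow-through at the same tenfold dilution, if you kept it. A lump in the PBS points to buffer or glass, while one only in the flow-through suggests iodixanol or filter residue.

Next, run 3 to 5 µL on a gel with silver or SYPRO Ruby stain. You want VP1, VP2 and VP3 at about 87, 73 and 62 kDa, roughly 1:1:10. Strong extra bands mean contaminating protein, while clean VP bands leave the artifact, iodixanol or capsid fragments. Use another 2 µL for a DNase-resistant titre.

If the gel and titre look good, go ahead even if the lump remains, ideally trying three doses on spare neurons first. Keep the stock at 4°C in a low-binding tube, and only rewash if the checks call for it, since you could lose much of your 60 µL. If the gel is very dirty, I would make a fresh prep and collect less of the 40/25% interface.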